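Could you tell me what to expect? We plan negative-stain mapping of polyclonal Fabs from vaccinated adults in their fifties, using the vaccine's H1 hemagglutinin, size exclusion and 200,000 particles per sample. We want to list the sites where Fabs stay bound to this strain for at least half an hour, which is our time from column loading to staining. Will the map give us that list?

Particle number is the usual worry, but yours is within the normal range for this work.

Your plan does put a separation ahead of the measurement, where short-lived associations can disappear. Yeast proteins that gather into granules under mild heat can similarly be missing from a centrifuged pellet, probably because they disperse when the cells are broken.

In previously exposed adults, recalled Fabs may grip the vaccine antigen too weakly to be mapped, probably leaving during purification, yet appear on an older strain. That misleads anyone seeking every boosted site.

You, however, are asking which Fabs stay on this strain for half an hour. Any that leave early fail your criterion, whatever else they bind. Expect a map of the stable sites, within ordinary detection limits. Use the vaccine antigen alone, purify and stain on your schedule, and report those sites.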